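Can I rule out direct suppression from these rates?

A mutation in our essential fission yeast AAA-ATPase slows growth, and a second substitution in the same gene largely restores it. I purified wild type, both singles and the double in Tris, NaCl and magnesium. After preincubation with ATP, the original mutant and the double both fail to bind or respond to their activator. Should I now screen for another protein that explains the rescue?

Your purification buffer lists no nucleotide, and your double mutant works in cells despite looking unresponsive in the tube. Repurify before screening. Nucleotide conditions during purification can mask restored regulation, and the effect can survive a brief ATP preincubation.

For all four genotypes, divide the cells before lysis. Carry one share through with 1 mM ADP in every buffer and the other without, keeping the recipes otherwise identical. Track yields by Bradford to avoid ADP's UV absorbance. Equalise assay ADP, calculating carryover as 1 mM divided by the dilution factor.

Obtain basal rates, rates at saturating activator, and their ratios. Follow binding and dissociation at constant ATP. Use independent preparations and compare genotypes within each condition.

If the double regains regulation relative to the original mutant in either condition, direct suppression remains plausible. Failure in both makes your screen better justified. Report both outcomes, since neither preparation is known to be more physiological. The precedent is a single enzyme, so treat your first round as a pilot.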